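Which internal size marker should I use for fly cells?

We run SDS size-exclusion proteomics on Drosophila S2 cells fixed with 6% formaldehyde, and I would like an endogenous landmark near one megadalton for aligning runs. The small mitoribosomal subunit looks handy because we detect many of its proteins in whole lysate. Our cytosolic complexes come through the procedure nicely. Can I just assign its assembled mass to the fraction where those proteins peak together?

No, because you could be labeling a monomer peak as a megadalton. Formaldehyde can preserve cytosolic complexes yet fail to hold matrix complexes together in SDS, even at 6%. The released proteins, mostly tens of kilodaltons, may still peak together because their sizes are similar. Verify crosslinking in each compartment first. Using external standards run in SDS, divide apparent mass by monomer mass. Ratios near one, with an intact particle in a native run, disqualify your marker. The evidence is limited and comes from human cells, so check your fly cells directly.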